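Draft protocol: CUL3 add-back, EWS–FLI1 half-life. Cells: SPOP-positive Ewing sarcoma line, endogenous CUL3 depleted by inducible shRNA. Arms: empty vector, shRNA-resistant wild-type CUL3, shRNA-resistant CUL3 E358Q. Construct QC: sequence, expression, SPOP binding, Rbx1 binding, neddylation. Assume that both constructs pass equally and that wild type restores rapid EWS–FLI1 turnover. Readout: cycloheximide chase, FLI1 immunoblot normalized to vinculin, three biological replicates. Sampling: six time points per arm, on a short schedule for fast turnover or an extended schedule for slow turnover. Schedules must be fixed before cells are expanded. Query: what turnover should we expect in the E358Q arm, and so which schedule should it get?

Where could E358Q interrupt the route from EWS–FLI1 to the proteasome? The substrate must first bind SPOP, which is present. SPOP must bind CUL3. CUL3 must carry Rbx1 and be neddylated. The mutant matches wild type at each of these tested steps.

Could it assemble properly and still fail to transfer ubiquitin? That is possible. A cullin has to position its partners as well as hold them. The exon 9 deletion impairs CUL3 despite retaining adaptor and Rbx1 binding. And was my first step actually tested? No. SPOP is present, but nothing shows that it holds EWS–FLI1 when bound to this mutant. Every construct check could pass with no substrate on the ligase.

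Would so mild a change disturb that? I cannot work it out from the sequence. It has been observed experimentally that E358Q weakens SPOP binding to EWS–FLI1 and leaves the fusion protein high, despite normal assembly and neddylation. The evidence is thin, and weaker capture may be only part of the defect. Still, I expect slow turnover, near empty vector.

How would I confirm the capture defect? Deplete endogenous CUL3 in all three arms, with SPOP levels matched and the two constructs equally expressed. Inhibit the proteasome briefly before lysis. Why? An inactive ligase leaves more substrate around, and that surplus could make weak binding look normal. Then immunoprecipitate SPOP and blot the inputs and pull-downs for FLI1 and SPOP. Divide recovered fusion protein by recovered SPOP. I expect a lower ratio with E358Q than with wild type.

Which schedule follows? A short chase would probably end before the band had fallen enough to give a half-life. Give E358Q the extended schedule, the same as empty vector, with one early time point shared with wild type.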